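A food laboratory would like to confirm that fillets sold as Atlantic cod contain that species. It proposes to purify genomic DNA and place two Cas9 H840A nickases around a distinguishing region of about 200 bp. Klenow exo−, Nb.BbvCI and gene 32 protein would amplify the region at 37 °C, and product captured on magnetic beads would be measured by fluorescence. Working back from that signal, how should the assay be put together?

The beads become fluorescent when an amplicon links a biotin-labeled capture probe to a Cy5-labeled reporter. Getting enough amplicon from a little fish DNA requires exponential copying, so the products of each primer must become templates for the other.

Repeated copying requires repeated nicking, which gives the primer its first part, a 5′ tail with the Nb.BbvCI site. Because the DNA is never melted, the primer also needs somewhere to land. Cas9 exposes a flap of the non-target strand, which gives the second part, a flap-binding segment. Melting temperatures (Tm) of approximately 40–56 °C can work for this segment.

It is tempting to stop there and check the overall Tm, but such primers do not amplify exponentially, and real cod would appear mislabeled. A third part must run past the flap into the duplex between the sites. This 3′ overhang needs a predicted Tm above 50 °C in its own right, probably because first-round strands end at the opposite Cas9 and can pair only with the other primer's overhang. The design is known to work on PCR fragments and purified human and soybean DNA, and with the same enzymes and temperature it is the one to use for cod.

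The procedure follows from these requirements.

1. Draft both three-part primers. Enter each overhang alone in a Tm calculator and lengthen it until the result passes 50 °C, expecting something like 15–25 bases.
2. Treat the fillet DNA with guide-loaded Cas9 for 15 minutes. Prepare authentic cod, no-Cas9 and no-template controls too.
3. Amplify at 37 °C for 90 minutes, using final concentrations of 50 nM for each primer and 8 µM for gene 32 protein.
4. Add the two labeled probes, made of peptide nucleic acid, at about 100 nM each. Aim them at the amplicon's middle to distinguish it from the short non-specific products that increase at low input.
5. Pull down on streptavidin beads and read Cy5. When authentic cod is bright and both negative controls are dark, report cod DNA in fillets that read clearly above background.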